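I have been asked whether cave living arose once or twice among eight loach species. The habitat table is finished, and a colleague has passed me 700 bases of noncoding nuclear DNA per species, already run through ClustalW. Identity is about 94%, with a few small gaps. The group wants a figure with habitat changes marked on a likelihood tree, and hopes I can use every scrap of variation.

The count of origins depends on whether the cave species group together, so topology is what I must get right.

My temptation is to model indels for their extra signal. But these columns came from ClustalW, which compresses gaps into mismatches between unrelated bases. A model that assumes homology throughout a column, with at most one insertion, will invent histories to fit them. Being 94% identical is no protection: the whole benefit can disappear, leaving it a little worse than ignoring gaps. My default is therefore gaps as missing. We are also short of the possible exception, where substitutions and gaps are each only around 2%.

The expected edge is slight, and support comes from small simulated trees with one model and aligner. I will check our case.

First, I will tabulate gap lengths. Independent columns turn one long gap into many events, so even three-base gaps can cancel most of the gain and hurt branch lengths.

Second, I will simulate eight-species families of 700 bases on known trees with similar gaps, saving the true alignments.

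Third, and most important, I will remove all gaps and realign with my colleague's settings. I will match identity and gap content to ours after realignment, since compression can hide gaps.

Fourth, I will run both treatments on both versions and record the proportions of correct topologies.

Fifth, I will calculate 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees. Only a convincingly positive realigned value will change my default.

If the habitat reconstruction uses relative branch lengths, I will judge those separately, by branch score distance after scaling each tree to a mean branch length of one. The indel model may still win there.

Finally, I will map habitat on both real trees. If the counts disagree, I will report the question as unresolved, because a few percent cannot settle one dataset.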